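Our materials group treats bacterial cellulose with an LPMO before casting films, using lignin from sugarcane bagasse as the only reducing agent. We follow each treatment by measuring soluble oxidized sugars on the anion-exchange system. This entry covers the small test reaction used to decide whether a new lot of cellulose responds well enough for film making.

1. Portion the lignin dry and do not rinse it. Small extractable phenolics seem to deliver the electrons, and little activity survives soaking and washing.
2. Have the enzyme ready, then add lignin, cellulose, buffer and enzyme together, at the same brisk pace for every tube. This step matters most. Making the slurry a day early and leaving it warm can cut oxidation even when all the liquid stays in, so a good lot could fail. If you are delayed, start everything later.
3. Begin with 10 mg/mL lignin, 2% w/v cellulose and enzyme at 25 mg/g cellulose. Shake the whole suspension for 24 hours at pH 5 and 50 °C, adapting as needed because these conditions are intended for swollen cellulose.
4. Include tubes without enzyme, without donor and with 1 mM ascorbate. These distinguish background from product and a weak donor from an unresponsive lot.
5. Validate any unavoidable pause, because the basis for step 2 is slim and other groups' outcomes vary. Give paused and fresh replicates identical time with enzyme, subtract blanks, and divide paused by fresh peak area. Approve the pause only at about one or above.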